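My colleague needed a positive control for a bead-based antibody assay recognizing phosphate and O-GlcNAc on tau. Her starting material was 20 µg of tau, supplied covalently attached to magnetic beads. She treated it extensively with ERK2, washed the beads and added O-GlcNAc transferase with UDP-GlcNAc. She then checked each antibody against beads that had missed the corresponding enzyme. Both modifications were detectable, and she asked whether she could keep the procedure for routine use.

The tau is fixed to beads throughout, so there is no chromatographic enrichment to lose. Phosphorylating first causes trouble when soluble tau must later be enriched for O-GlcNAc on C8, because that separation fails once phosphate is present. Such preparations call for glycosylation, enrichment and recycling before the kinase step. Here all the protein stays on its support, and the control only needs detectable amounts of both modifications. Prior phosphorylation may even help the transferase modestly. She should keep her procedure, along with the controls that omit each enzyme.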